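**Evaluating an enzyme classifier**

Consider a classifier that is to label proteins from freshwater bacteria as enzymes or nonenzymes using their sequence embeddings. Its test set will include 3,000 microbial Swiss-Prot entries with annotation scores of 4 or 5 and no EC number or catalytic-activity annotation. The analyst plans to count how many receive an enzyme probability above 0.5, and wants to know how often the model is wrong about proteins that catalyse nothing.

Grade the negatives by their current annotations, and compare predictions across the grades, before calling that count an error count. Missing annotation is weak evidence of missing activity. Even in well-annotated microbial Swiss-Prot, a noncatalytic role is supported for only about three fifths of proteins selected in this manner. Around a twentieth have a catalytic Gene Ontology term, EC number or reaction in current records, and a further tenth have suggestive annotations. The others are simply uncertain. Annotation scores offer no protection because they describe completeness.

Begin without sight of the predictions. Assemble each protein's name, family, EC and reaction annotations, catalytic Gene Ontology terms and caution statements. Pass these through ordered rules that screen for inhibitors, pseudoenzymes and noncatalytic subunits, whose names can resemble those of enzymes. Then assign one of four grades.

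| Grade | Evidence |
|---|---|
| Enzyme | Catalysis is explicitly annotated. |
| Likely enzyme | A name, family or tentative annotation strongly suggests catalysis. |
| Nonenzyme | A noncatalytic role is supported, and catalytic evidence is absent. |
| Uncertain | The evidence is insufficient or conflicting. |

Next, report how many proteins fall in each grade and their mean predicted probability. For an embedding classifier on such data, the mean is lowest in the nonenzyme grade and highest in the enzyme grade. The likely reason is that the model recognises true enzymes among the negatives, though inactive homologues could mislead model and annotation alike.

Finally, compute the fraction above 0.5 twice, once for all 3,000 entries and once for the nonenzyme and uncertain grades together. A material decline reveals that the result depends on doubtful labels, without making the second value a corrected rate. Never deduct the typical proportions given above, which can be larger than the whole fraction flagged.

Publish the first value as the positive-call rate among proteins lacking enzyme annotation, with the graded results beside it.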